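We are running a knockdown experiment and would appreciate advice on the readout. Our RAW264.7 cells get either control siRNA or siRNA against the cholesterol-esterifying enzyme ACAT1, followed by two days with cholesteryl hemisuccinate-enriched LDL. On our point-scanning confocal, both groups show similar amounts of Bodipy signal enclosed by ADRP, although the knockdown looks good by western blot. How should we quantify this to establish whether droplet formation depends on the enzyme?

First find out whether you are measuring droplets. With these particles, ADRP can enclose lipid that appears to remain in endolysosomes, upstream of ACAT1. Your groups could look alike even if droplet formation needs the enzyme.

Repeat both siRNA treatments in serum, adding acetylated LDL as a droplet control and native LDL as a baseline, and watch for hemiester toxicity. Most importantly, add LAMP-2 to the same Bodipy and ADRP stain. Trace intensity across each enclosed deposit in a single section, with a cutoff that keeps control droplets negative. A LAMP-2 peak on each side marks an endolysosome even when ADRP is present.

Compare groups by ADRP-positive volume lacking LAMP-2 rings, divided by each cell's total Bodipy volume. Tabulate double-positive and unresolved deposits separately.

Other groups have had mixed results, and the supporting evidence is narrow, so check your interpretation by mass spectrometry in the control siRNA cells. A cholesteryl linoleate-to-oleate ratio that stays nearer your input LDL than your acetylated LDL-loaded cells supports trapping.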